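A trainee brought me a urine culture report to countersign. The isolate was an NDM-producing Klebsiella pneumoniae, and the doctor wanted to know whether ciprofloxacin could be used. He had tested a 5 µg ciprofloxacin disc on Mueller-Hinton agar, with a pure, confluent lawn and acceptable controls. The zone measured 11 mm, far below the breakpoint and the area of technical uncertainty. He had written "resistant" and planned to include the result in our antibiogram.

Small zones from NDM-producing Klebsiella can mislead when the drug is cefiderocol. That antibiotic enters through iron transport systems, so agar composition can affect its activity, and its minimum inhibitory concentrations in these organisms often sit near the breakpoint. A resistant or uncertain cefiderocol zone therefore has to wait for microdilution in iron-depleted broth.

The disc on this plate contained ciprofloxacin. It does not rely on iron transport to enter the cell, and NDM does not hydrolyse it, so that concern does not carry over. Disc diffusion is a well-established way to test it against Enterobacterales. Resistance is also unsurprising, because NDM producers commonly carry separate mechanisms against fluoroquinolones.

His reading was correct. The ordinary checks are a pure culture, a suitable lawn, controls in range and a diameter outside the uncertain range on the current table, and he had met all four. A broth test would only have delayed the answer. I countersigned the report as resistant and told him to count it in the antibiogram in the normal way.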